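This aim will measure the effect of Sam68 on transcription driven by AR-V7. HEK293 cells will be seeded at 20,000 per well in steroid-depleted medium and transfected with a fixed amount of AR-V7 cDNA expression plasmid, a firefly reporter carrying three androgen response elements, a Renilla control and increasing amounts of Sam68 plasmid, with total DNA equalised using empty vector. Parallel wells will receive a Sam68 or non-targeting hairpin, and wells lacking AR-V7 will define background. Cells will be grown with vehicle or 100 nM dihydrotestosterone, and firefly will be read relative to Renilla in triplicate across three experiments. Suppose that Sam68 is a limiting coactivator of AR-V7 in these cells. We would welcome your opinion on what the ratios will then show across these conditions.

Let's start with the receptor. AR-V7 retains the amino-terminal activation and DNA-binding domains but lacks the ligand-binding domain, so it should drive the reporter without hormone. HEK293 cells have little or no functional endogenous androgen receptor, leaving dihydrotestosterone almost nothing to act on.

We should ask whether Sam68, an RNA-binding protein, could change how much AR-V7 is made. Its clearest route would be alternative splicing, but our cDNA already has its exons joined. Effects on plasmid transcription or translation remain possible, though general ones should partly cancel against Renilla. To hide coactivation, receptor levels would have to move selectively and substantially against Sam68 dose, which we have little reason to expect. An AR-V7 blot would help assign the mechanism without changing our prediction.

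So we expect AR-V7 alone to lift the firefly-to-Renilla ratio well above background. Added Sam68 should raise it further with dose, perhaps levelling off once another factor becomes limiting. The Sam68 hairpin should lower it relative to the non-targeting control, though probably not to background. Wells lacking AR-V7 should stay low, and vehicle and 100 nM dihydrotestosterone should give essentially the same pattern.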